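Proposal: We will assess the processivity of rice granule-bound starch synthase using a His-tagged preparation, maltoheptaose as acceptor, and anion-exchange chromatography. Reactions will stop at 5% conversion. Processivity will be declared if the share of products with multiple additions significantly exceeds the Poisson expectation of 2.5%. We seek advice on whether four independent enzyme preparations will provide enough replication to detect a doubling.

Review: The replicate count depends on the null hypothesis, and this one assumes that products react as readily as their precursor. Wherever a first product is the better substrate, it takes more than its share of subsequent reactions, even if the enzyme releases it every time. Replication only makes that bias more precise.

Here the precursor has seven glucose units (DP7) and its product has eight. If DP8 reacts r times faster, a distributive enzyme at low conversion x extends about rx/2 of its products again. A ratio of 2.8 gives 7%, which exceeds your doubling with no processivity at all.

That ratio is realistic. The barley enzyme looks distributive on short chains, accumulates DP7, and jumps by about that much at DP8, where it also begins to appear processive. The cause is unknown and rice may differ, but DP7 alone cannot support the claim until you have checked.

Before fixing the replication, measure initial rates on every available length at equal molarity. Choose an acceptor at or above any jump, provisionally DP8 to DP10, and run maltotriose in parallel. Replace the Poisson null with a distributive simulation using relative rates at subsaturating acceptor, compared at equal glucose incorporation. Then spread the replicates over several low conversions of the long acceptor, using the pilot scatter to decide how many you need to tell whether the multiple-addition fraction extrapolates to a positive value at zero conversion.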